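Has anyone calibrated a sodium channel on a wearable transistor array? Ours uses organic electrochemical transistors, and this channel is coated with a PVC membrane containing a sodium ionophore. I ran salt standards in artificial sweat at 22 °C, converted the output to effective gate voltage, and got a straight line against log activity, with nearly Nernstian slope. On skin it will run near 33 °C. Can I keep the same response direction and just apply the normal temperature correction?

You can. Reversal is a concern for transistor channels that rely on an aptamer changing shape. There, binding appears to compact or extend the DNA and alter capacitance, so even neutral targets can be detected by sparse aptamer in physiological saline. Warming shifts the starting conformations, and the signal may go silent or turn around without loss of binding. Those channels need screening and polarity assignment at several controlled temperatures.

Your recognition layer is an ionophore membrane. Its signal is a potential set by sodium activity, and there is no folding DNA layer to cause that behavior.

Use E = E₀ + S·log₁₀(a), where a is sodium activity and the ideal slope is S = 2.303RT/F, with R the gas constant, T the absolute temperature and F the Faraday constant. That gives about 58.6 mV per decade at 22 °C and 60.7 at 33 °C, with the same sign. Multiply your measured slope by 306/295. Then reset E₀ with a standard at 33 °C, as usual, since the reference electrode and transistor offsets also move with temperature.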